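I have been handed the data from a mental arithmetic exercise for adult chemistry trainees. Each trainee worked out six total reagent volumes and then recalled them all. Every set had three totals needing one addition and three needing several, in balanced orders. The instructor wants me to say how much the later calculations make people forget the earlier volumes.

I need to consider where each volume came from. Children recall multi-step answers worse even with position balanced, though those steps precede retention. That is not established for adults, so I'll estimate it here. With three long calculations per set, easy totals tend to wait longest, which could hide forgetting.

I'll score against each trainee's stated volumes and run a logistic regression on trainee, categorical position, session, own calculation length and number of later long calculations. If dropping own length moves that last coefficient toward zero or makes it positive, I'll suspect masking.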